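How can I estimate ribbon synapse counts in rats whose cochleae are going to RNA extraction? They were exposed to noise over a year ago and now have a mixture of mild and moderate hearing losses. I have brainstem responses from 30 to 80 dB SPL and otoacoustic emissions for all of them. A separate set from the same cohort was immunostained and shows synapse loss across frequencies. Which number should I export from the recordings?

Wave 1 arises when auditory nerve fibers fire together, so its size reflects surviving synapses, outer hair cell amplification, and how much cochlea the tone excites. People usually export the 80 dB value to limit the role of amplification, but such tones also draw in faraway fibers.

Start with wave 1 amplitude at 60 dB SPL, provided your deafest rats have a readable peak. In mice long past exposure, it is a better predictor than the 80 dB value or a growth slope, and about as good as the best envelope following response. That is not established for rats, so export 70 and 80 too.

Using the stained set, fit synapses per inner hair cell = intercept + coefficient × amplitude for each level, with frequencies matched. Hold out a tenth of the rats at a time, choose the level on the others, cycle through all ten groups, and repeat with fresh splits. Apply the equation to your RNA animals only if its root-mean-square error beats guessing the mean and using emissions alone.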